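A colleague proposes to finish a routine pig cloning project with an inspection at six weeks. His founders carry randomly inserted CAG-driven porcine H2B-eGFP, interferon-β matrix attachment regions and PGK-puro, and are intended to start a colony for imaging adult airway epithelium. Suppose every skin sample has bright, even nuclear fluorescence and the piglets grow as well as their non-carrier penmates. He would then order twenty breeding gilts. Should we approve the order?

The inspection would show that the label works, but it comes too soon to justify expansion. This construct can produce inherited hind limb lameness, tremor and ataxia at three to five months, sometimes requiring euthanasia. Overproduction of the fusion protein is a possible cause, as are the accessory elements.

He should keep carriers and non-carriers housed together and have someone who does not know their genotypes score gait and tremor until about 12 months. If both groups develop signs, he should look into feed, infection and housing. If only carriers do, he should suspend breeding, examine brain, spinal cord and muscle, and change designs. If carriers become healthy adults, he can keep the line, rechecking after any dose increase such as homozygosity.

Any replacement should carry IRES-H2B-eGFP in the 3′ untranslated region of a single ACTB allele, without CAG or the accessory elements. That gives fertile pigs spared this disease through at least two years, with adequate imaging signal at about half the brightness in culture. We should defer the order until adult health is known.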